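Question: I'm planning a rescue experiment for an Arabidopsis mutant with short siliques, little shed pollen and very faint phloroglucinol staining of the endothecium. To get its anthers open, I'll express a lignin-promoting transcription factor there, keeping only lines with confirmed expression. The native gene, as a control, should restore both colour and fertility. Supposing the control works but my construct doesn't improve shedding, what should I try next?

Best answer: People will suggest transgene silencing, but you will already have confirmed expression.

Look instead at the diagnosis, which rests on a blank from a single detector. Detectors need a particular molecular feature, and material without it is invisible however much is there. A common antibody for fly germ cells binds Vasa protein from Drosophila melanogaster but not from D. simulans, so hybrid cells showing only the latter appear to have vanished.

For phloroglucinol, the feature is mainly coniferaldehyde residues. Your walls may hold far more lignin than the colour implies, and you could be building constructs to open anthers that already open. Success with the native gene wouldn't link the traits, since it may control each independently.

Anthers can lose nearly all this staining, keep their lignin autofluorescence and dehisce on schedule, with few grains emerging because most have aborted. Changed composition is the probable reason for the pallor, though evidence is sparse. So examine the mutant before any more cloning, with wild type and at least three biological replicates. Cut toluidine blue sections across stages 11 to 13. Alexander-stain intact anthers, because shed samples can't distinguish trapped pollen from missing pollen. Image cleared walls at 405 nm excitation and 420–530 nm emission, keeping settings fixed. If the anthers open on time and contain green, collapsed grains, turn your effort to pollen development.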